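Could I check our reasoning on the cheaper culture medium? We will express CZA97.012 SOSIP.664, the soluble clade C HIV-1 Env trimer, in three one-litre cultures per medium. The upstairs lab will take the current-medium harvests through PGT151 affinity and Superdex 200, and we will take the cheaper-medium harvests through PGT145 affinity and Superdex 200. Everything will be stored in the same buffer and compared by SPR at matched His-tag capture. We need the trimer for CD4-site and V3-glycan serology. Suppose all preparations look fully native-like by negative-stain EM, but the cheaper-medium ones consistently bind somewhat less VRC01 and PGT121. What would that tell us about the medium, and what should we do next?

What the SPR gives me is antibody binding per amount of captured protein, for whichever molecules survived purification. To blame the medium, I need those molecules to represent each harvest in the same way. Yet medium, laboratory and affinity antibody all change together, and three cultures per arm simply repeat that pairing.

Could the two columns be interchangeable in practice? Both select trimers, but PGT145 recognises the apex, whereas PGT151 recognises the cleaved gp120–gp41 interface and depends on complex glycans. A SOSIP harvest is a mixture of glycoforms and subtly different conformations, so each antibody could enrich a different subset from identical supernatant. PGT121 depends on glycans around the V3 base, and VRC01 access is shaped by neighbouring glycans and trimer conformation. A modest shift in both is plausible from selection alone.

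I doubt the later steps remove that risk. Superdex 200 clears aggregates and smaller species, and negative-stain EM confirms overall shape, but neither resolves such fine differences. Matched His capture makes unequal loading unlikely, and the common buffer takes care of formulation. Neither makes the captured populations equivalent.

Still, I can't acquit the medium, since nutrient supply can alter glycosylation at exactly the epitopes needed for this serology. Repeating SPR on the same preparations would leave both explanations standing. Giving both media the same purification would isolate the effect that matters, and costs little while the cultures are still unmade.

I would not attribute the lower binding to the medium. I am sure the comparison is confounded, although selection by the columns remains an unproven risk. Have one lab purify all six harvests by the same PGT151 and Superdex 200 procedure, then compare VRC01 and PGT121 binding and judge the cheaper medium on that result.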